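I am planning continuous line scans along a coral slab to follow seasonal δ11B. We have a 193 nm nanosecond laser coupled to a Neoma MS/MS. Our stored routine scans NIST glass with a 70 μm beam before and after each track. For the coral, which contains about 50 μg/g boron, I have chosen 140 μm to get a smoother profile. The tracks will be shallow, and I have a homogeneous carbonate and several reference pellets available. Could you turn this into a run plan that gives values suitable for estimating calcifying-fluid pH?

The most important change is to scan the coral and the glass with the same beam diameter. On your type of system, a carbonate beam wider than the glass beam pushes δ11B upwards, so you would overestimate pH. Plasma-loading arguments predict a fall, but they give the wrong sign here. Shallow tracks offer no protection, because the rise occurs in lines as well as spots.

1. Set the diameter using the most boron-poor part of the slab. Aim for about 40 mV of 11B on 10^11 Ω amplifiers, which usually gives precision better than 1‰. Start within 50–80 μm at 4.5 J/cm² and 12 Hz.
2. Run glass, coral and pellets as lines with identical fluence and repetition rate, keeping diameters within 10 μm. If you really need 140 μm, widen the glass tracks too and recheck accuracy. Do not narrow the beam for a pellet that ablates quickly, since matching diameter works better than matching the mass removed.
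3. Find out how your own system responds. Hold the glass at 70 μm and scan the homogeneous carbonate three times each at 50, 70, 100 and 140 μm. Calculate bias(d) = δ11B(d) − δ11B(70 μm) and plot it against (d/70)². Expect little change below one and a climb above it. The session must be precise enough to resolve shifts under 1‰.
4. At the final settings, calculate measured minus accepted δ11B for reference materials covering the coral's texture and B/Ca. The offsets should fall within combined uncertainty, with no dependence on signal or B/Ca.
5. Clean the skimmer cone between sessions, as deposits add a bias of their own.

Do not treat the plot as a general correction for mismatched tracks. Evidence for the rise is limited, and its slope changes with material and ablation mode. Repeat step 3 if the laser or tuning changes.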